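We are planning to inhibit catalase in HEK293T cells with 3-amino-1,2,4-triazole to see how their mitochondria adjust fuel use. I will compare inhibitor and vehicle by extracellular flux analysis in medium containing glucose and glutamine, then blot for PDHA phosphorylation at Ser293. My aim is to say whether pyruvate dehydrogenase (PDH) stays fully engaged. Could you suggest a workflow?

Catalase inhibition lowers cellular PDH activity without a detectable increase in phosphorylation, so a flat Ser293 signal would not show that the enzyme is unaffected. Added peroxide inhibits PDH through oxidation of DLAT cysteines while actually boosting respiration. Glutamine may fuel that boost, though the idea depends on a single inhibitor. Agreement between laboratories is incomplete, so establish the pattern under your own treatment.

1. Most importantly, obtain activity and phosphorylation from the same inhibitor and vehicle samples. Lyse isolated mitochondria, block lactate dehydrogenase with 0.2 mM GNE-140, and track pyruvate-dependent NADH accumulation at equal protein input.

2. Keep material for PEG exchange, in which reversibly oxidized DLAT shows up as shifted immunoblot bands.

3. For a clue about fuel, repeat the respiration measurement with and without 3 µM BPTES, a glutaminase inhibitor. Neither this nor the lysate assay measures pyruvate flux in living cells.

Should activity and Ser293 phosphorylation change inversely, the blot remains usable for direction. Should activity fall with no gain in phosphorylation, conclude that PDH is inhibited, present the activity data and run the DLAT test.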